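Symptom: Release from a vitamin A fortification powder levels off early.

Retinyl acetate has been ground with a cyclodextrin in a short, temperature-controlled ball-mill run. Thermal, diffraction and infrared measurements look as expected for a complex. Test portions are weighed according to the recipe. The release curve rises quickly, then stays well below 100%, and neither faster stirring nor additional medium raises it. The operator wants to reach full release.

Possible cause: The portions held less vitamin than the recipe implies. Collisions heat and shear fragile, low-melting compounds even under cooling. Lost melting peaks and shifted bands prove neither survival nor inclusion.

Action:

1. Before adjusting the release test further, determine intact retinyl acetate in several fresh portions by HPLC. Include unground mixture as an extraction control.
2. Express content as vitamin mass per powder mass, and compare it with the recipe on a dry basis.
3. Recalculate release as amount dissolved ÷ (portion mass × measured content). A plateau that moves to 100% means release was already complete. Confirm the balance by assaying any residue.
4. Look for missing vitamin by extending the extraction and analyzing washings from the jar and balls.
5. Where losses are large, evaluate freeze-drying and spray-drying by the same assay. If grinding is unavoidable, reduce its energy and sample over time to see whether crystallinity goes before content drops.

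Note: Losses can reach about 40% with lipoic acid. This rests on limited evidence and must not be used to correct vitamin A results.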